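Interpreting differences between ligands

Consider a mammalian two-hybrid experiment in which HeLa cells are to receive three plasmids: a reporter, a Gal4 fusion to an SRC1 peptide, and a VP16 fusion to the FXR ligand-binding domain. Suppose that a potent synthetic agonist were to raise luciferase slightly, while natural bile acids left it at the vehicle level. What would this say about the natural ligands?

It would not show that they are unable to recruit SRC1. This is the expected pattern when RXR, the heterodimer partner of FXR, has not been added. With cotransfected RXR, both chenodeoxycholic acid and lithocholic acid give an SRC1 signal at 10 μM. For a PGC-1α fragment, even the potent obeticholic acid needs added RXR to produce a visible response.

The partner seems dispensable because Gal4 anchors the complex to DNA. It may, however, strengthen FXR's hold on ligand or coactivator, or it may contact the coactivator and act as a bridge. A signal gained in this way is therefore described as recruitment in the presence of RXR.

To interpret a negative result, test vehicle, the strong agonist and the weaker ligands on a single plate, with and without unfused RXR. Equalize total DNA, include empty VP16 vector with RXR, and compare basal signals as well as induction. When an FXR-dependent response appears only in the supplemented wells, carry out the whole ligand comparison at one fixed RXR dose.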